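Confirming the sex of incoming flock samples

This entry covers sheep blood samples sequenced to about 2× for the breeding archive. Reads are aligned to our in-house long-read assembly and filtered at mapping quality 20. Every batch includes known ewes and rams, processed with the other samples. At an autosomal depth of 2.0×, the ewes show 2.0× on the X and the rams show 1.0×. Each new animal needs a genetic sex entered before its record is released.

Use the conventional cutoffs. Custom ones are needed when a pipeline depresses X coverage, as with Oar_v4.0, where ewes fall near 0.74 of autosomal coverage and miss the usual female threshold. Our controls sit at 1.0 and 0.5, so that shift is absent.

1. Divide each chromosome's read count by its length, so that chromosomes of different sizes are comparable.
2. Divide the X value by each of the 26 autosomal values and take the mean, Rx. This reflects X copy number regardless of sequencing yield.
3. Calculate SE as the standard deviation of the ratios divided by √26, so that noisy samples receive wider intervals.
4. Enter XX if Rx − 1.96 × SE exceeds 0.80, or XY if Rx + 1.96 × SE is below 0.60. Both limits lie comfortably between our control values.
5. Mark anything else undetermined and review it, since it may reflect too few reads, mixed DNA or a chromosomal abnormality.
6. Compare calls with the submission forms to catch swaps, then release the records.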